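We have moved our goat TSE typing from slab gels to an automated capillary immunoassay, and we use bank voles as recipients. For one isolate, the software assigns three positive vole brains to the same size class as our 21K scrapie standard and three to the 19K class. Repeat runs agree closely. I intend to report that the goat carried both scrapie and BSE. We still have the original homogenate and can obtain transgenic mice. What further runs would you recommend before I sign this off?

More capillary runs will not settle this. The instrument may be sizing the fragments perfectly, but the vole helps determine which fragment forms. Goat BSE alone can produce 21K in a substantial share of voles, so your split establishes neither coinfection nor contamination. You need to compare how well the isolate transmits to different hosts.

1. Test aliquots of the original homogenate in ovine ARQ, ovine VRQ and bovine PrP mice. Give each line its own BSE and scrapie references. Do not borrow expectations from another line, even one with the same PrP sequence.
2. Calculate the fraction positive per line, leaving out negative animals lost before day 100.
3. Multiply that fraction by a score for the mean survival of positives. Use 1.00 for under 200 days, 0.83 for 200–299, 0.67 for 300–399, 0.50 for 400–499, 0.33 for 500–599 and 0.17 for 600 or more.
4. Compare these efficiencies. A VRQ value below both the ARQ and bovine values is BSE-like, and this comparison should carry the most weight.
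5. Analyse every positive brain separately and report the numbers with 19K, 21K and mixed patterns. Any 19K keeps BSE under consideration, although scrapie often gives it too, especially in bovine PrP mice.
6. Examine glycosylation in those bovine PrP mice, using conventional blots unless your capillary method is validated for it. BSE is mainly diglycosylated, while scrapie-derived 19K is much less so. RIII mice provide an optional check, with 19K expected for BSE and 21K for scrapie.
7. Exclude BSE only when transmission and protein typing both support scrapie. If they conflict, or all lines transmit poorly, report the result as inconclusive.

The supporting evidence is limited to one BSE isolate and small groups, so confirm that your references separate as expected. Low titre can distort the profile, and the approach is untested on true mixtures. For now, write "BSE not excluded".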